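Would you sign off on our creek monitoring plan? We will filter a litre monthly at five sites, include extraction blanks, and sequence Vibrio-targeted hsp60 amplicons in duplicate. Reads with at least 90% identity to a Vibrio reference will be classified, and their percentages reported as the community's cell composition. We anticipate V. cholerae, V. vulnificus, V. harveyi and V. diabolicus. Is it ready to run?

I stopped where percentages of reads become percentages of cells. Between the two lies a reaction that copies several targets at once, and such reactions have steady preferences that blanks and duplicates cannot expose. Reptile parasitologists know this from primers designed for Hepatozoon, which prefer a related parasite when both are present and give a perfectly clean sequence of the relative alone.

Your likely favourites are V. cholerae and V. vulnificus, so your reports would overstate them at the expense of species such as V. diabolicus. The evidence covers only one primer pair, but either can supply over a fifth of reads from a tenth of cells. Carrying hsp60 on both chromosomes may contribute, and so may primer affinity, which is why halving their reads won't do.

Make one addition before starting. Extract and sequence even and uneven mixtures of counted cells of your main species. Use the even mixture's ratios of read share to cell share as divisors for your creek data, rescale to 100%, and judge the remaining error from the uneven mixtures. Until then, label the results as read shares, with those two species marked as probable overestimates.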